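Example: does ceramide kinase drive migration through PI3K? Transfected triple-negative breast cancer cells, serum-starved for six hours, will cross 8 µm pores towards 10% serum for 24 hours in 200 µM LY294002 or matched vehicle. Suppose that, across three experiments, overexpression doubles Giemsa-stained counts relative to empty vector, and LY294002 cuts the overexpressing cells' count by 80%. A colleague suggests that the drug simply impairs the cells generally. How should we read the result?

I'll go through what these cells touch. Transfection reagent and six hours without serum cause some stress, but both groups share it. The solvent, presumably DMSO, could reach roughly 0.4 to 2% depending on the stock, and the matched vehicle accounts for its effect alone.

LY294002 is harder to excuse. Roughly 10 to 20 µM usually suppresses PI3K signalling in cells, and I'm using at least ten times that. At 200 µM it also inhibits mTOR, CK2, DNA-PK and BET bromodomain proteins. Over 24 hours I would expect reduced translation, growth arrest and quite possibly death. Could that remove 80% of the count? At this exposure, it easily could. If vector is 1 and overexpression is 2, the drug leaves 0.4, so it removes much more than the kinase added. That fits either general impairment or a basal need for PI3K.

The serum is also a mitogen, and Giemsa stains cells whether they crossed or were born underneath. Roughly one division at most fits into the assay, so arrest alone could as much as halve the count. Faster growth could contribute to the original doubling too, but is unlikely to explain all of it.

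I read this as evidence that ceramide kinase probably increases migration, with PI3K dependence unestablished, so my colleague's objection holds. I would repeat with the lowest dose that suppresses phospho-Akt, probably 10 to 20 µM, and a more selective inhibitor such as pictilisib, treating both vector and overexpressing cells and counting viable cells in parallel. Losing the kinase advantage while cells stay healthy would support the pathway.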